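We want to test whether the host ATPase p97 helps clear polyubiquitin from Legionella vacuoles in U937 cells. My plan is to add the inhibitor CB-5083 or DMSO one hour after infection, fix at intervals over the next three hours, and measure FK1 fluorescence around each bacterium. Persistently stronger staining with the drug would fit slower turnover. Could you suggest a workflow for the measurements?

Confirm that you can see the coat under both treatments before comparing intensities. Most of the time intact U937 cells are suitable, although reports conflict, with one lab describing rings hidden by bright cytosol. Inhibiting p97 causes polyubiquitinated proteins to accumulate. Whether that obscures rings needs testing, but any lost contrast could be misread as lost coating.

Prepare two-hour wild-type and translocation-defective dotA infections, with and without drug, plus secondary-only coverslips. Repeat these controls at your longest treatment. Stain intact cells and use one unsaturated imaging setup. Each arm should show well-defined wild-type rings and negligible dotA staining.

Adjust blocking or imaging if the secondary alone is bright. Review the antibody, permeabilization and infection if dim cells lack rings. If FK1 background overwhelms the positive control, staining vacuoles from a postnuclear supernatant may help, with every sample processed alike.

When both arms pass intact, stay with intact cells and compare ring intensity above local background for at least 100 vacuoles per condition and replicate.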